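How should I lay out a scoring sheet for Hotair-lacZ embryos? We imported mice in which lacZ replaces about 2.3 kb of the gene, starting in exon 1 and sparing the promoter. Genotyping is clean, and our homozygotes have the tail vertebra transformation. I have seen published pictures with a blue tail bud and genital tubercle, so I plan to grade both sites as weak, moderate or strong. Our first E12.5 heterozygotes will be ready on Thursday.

Add "no specific staining" to the sheet, and expect most or all of your embryos to land there. Your description matches the near-complete Hotair replacement, which fails as a reporter despite its intact promoter. The blue tail bud and genital tubercle belong to the smaller allele starting in exon 2. Either allele transforms the vertebra, so your skeletons say nothing about lacZ activity.

Confirm your breakpoints and check which allele those pictures show. On Thursday, stain about five heterozygotes for up to 24 hours, together with wild-type littermates and embryos from a dependable lacZ line. Run Hotair in situ hybridization on wild types of the same stage. If the control is blue and the RNA is there while your heterozygotes stay pale, suspect the allele. If the RNA is missing too, recheck the probe and try another age.

Keep these mice for phenotyping, since a fuller deletion is a surer null, and get your expression map from in situs or the exon 2 line. Lost regulatory or splicing elements might explain the failure, but that is untested, and exon 1 reporters at other genes often work.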